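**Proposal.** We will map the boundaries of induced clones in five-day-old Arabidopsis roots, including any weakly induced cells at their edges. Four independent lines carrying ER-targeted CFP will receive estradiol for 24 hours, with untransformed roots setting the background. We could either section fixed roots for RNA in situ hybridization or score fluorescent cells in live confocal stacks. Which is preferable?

**Review.** Insertion-site effects are the usual objection, but four lines address them.

Drawing boundaries from a stable protein can fail if it escapes its intended form. GFP, for instance, keeps fungal nuclei fluorescent after its attached transcription factor is degraded. To broaden a root domain, the stray label must also move between cells. ER-targeted mCherry constructs can yield such free protein, which fills neighbouring nuclei and cytoplasm and simulates weak induction.

Your reporter, however, is ER-targeted CFP, which stays within induced clones in Arabidopsis roots. Hybridization would add labour and sacrifice the living specimen. Use the live stacks, keep acquisition settings constant, and draw each boundary around the cells that fluoresce above background.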